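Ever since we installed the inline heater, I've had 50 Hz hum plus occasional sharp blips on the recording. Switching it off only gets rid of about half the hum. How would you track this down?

The likeliest cause is a ground loop introduced with the heater, plus pickup from its supply or cable. Switching it off leaves the earth connection intact, which would explain why half the hum remains. The blips may be a separate problem, usually thermostat switching or bubbles released as the solution warms.

Start with the model cell and a live power spectrum. Note the 50 Hz peak with the heater on, off, unplugged from the wall, and finally with all its cables disconnected, including the thermistor and any lead to the digitizer. If disconnecting removes the remaining hum, reconnect one cable at a time to find the loop. Put the controller on the amplifier's power strip and give each shield one connection to a common ground point. Never lift the mains safety earth. For hum that appears only with power on, move the supply well outside the cage and route its cable away from the headstage.

If the model cell is quiet throughout, repeat with a pipette in the bath, because the solution may be carrying the noise. Lift out the bath thermistor, then briefly break the inflow with the heater off. If either helps, check for damaged probe insulation, leaks and salt creep, shorten and shield the tubing after the heater, and add a drip chamber upstream. If hum survives removing the heater entirely, look for a ground wire dislodged during installation and rechloride the reference.

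For the blips, record the heater output alongside your trace. Events that coincide with switching should improve with constant-voltage mode or gentler feedback. Events that follow bubbles call for prewarming the gassed reservoir to a degree or two above bath temperature and fitting a bubble trap. If they persist with the heater cold and unplugged, check the suction.

Should the heater stay noisy, ask the manufacturer to test its insulation. Meanwhile, a water-jacketed inflow line will give you warm recordings without electronics near the bath.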